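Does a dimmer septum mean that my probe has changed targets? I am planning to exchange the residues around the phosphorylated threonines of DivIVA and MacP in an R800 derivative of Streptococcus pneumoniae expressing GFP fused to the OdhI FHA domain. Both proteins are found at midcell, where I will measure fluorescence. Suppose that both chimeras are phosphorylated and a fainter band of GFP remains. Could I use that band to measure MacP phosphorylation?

No. In this system, exchanging the motifs leaves DivIVA recruiting the sensor more weakly, while MacP recruits nothing detectable despite being phosphorylated. Residues outside the motif contribute to recruitment, so the local sequence is an unsafe guide to the target. Assign the band by changing the phosphoacceptor threonines to alanine in each chimera separately. Confirm by anti-phosphothreonine blot that the other remains phosphorylated, and image both mutants beside the parent and wild type. Expect the DivIVA mutation to erase most or all of the band and the MacP mutation to change little. Report that band as dependent on DivIVA phosphorylation.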